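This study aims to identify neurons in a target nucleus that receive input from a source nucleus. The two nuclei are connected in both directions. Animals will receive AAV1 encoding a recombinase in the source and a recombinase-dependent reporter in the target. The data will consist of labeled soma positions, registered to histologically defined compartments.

Transport direction will be assessed first, because AAV1 also spreads retrogradely and projection strength cannot settle which route prevails. Rat pallidal injections appear to label mainly striatal recipients despite heavier reverse connectivity, but findings across laboratories are mixed, so we will validate this pathway.

Separate animals will provide anterograde terminal and FluoroGold maps from the source. Using paired, equal areas within reporter spread, we will calculate each animal's fraction of somata in the terminal-rich compartment. A strong shift from FluoroGold toward terminals will support transsynaptic labeling, whereas agreement with FluoroGold will suggest retrograde labeling. Matching reference maps will be considered uninformative.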